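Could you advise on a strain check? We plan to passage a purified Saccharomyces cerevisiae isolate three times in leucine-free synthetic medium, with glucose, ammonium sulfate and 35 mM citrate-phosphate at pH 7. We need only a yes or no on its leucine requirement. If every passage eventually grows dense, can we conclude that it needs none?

That is enough buffer to raise a familiar concern, since abundant additives can distort a response. The salt that preserves the protein PAI-1, for example, also conceals its sensitivity to copper. Your buffer will probably cause a long lag, whose mechanism is unknown. For normal kinetics, one would halve it and use 2.5 g/L each of ammonium sulfate and urea, avoiding the slow growth and rising pH of urea alone.

To mislead you, though, the delay would have to affect your verdict. You are scoring eventual growth, and a lag cannot supply leucine. Three dense passages would show that the isolate makes its own, so use the medium as planned.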